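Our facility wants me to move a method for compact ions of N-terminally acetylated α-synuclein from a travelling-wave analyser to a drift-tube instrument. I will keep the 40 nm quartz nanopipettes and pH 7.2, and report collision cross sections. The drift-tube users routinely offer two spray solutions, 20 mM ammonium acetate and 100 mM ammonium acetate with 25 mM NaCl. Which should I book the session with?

Changing the analyser leaves the solution chemistry untouched. NaCl expands this disordered protein before it is sprayed, probably by screening attraction between its oppositely charged ends. The saltier option can therefore cost me nearly all the compact ions, and extra ammonium acetate alone can enlarge cross sections too.

The size of the shift may differ on this instrument, so I will run one higher-salt sample with matched pH, emitters and gentle settings. I will book 20 mM without NaCl and keep it unless that check gives more compact ions.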